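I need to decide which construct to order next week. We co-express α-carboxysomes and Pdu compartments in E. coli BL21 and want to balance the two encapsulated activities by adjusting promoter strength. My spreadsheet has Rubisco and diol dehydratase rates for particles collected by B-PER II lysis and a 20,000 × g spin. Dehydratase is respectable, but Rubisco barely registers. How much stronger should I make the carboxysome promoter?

Hold the order, because those rates cannot tell you the balance inside the cells. You used a Pdu purification, which can miss carboxysomes of much the same size. A stronger promoter might just make more particles for you to discard.

1. Harvest a new culture as two equal pellets.
2. Repeat your standard Pdu isolation on one. Give the other the complete carboxysome isolation, from CelLytic B sonication and clarification through the 47,000 × g spin and 10–50% sucrose gradient. Do not blend the protocols, as the source of their selectivity is unknown.
3. Test each isolate for both activities, both shell families and intact particles. Follow up absent activity in the lysate and leftover fractions.
4. Treat strains carrying each operon alone identically. This checks recovery and carry-over in BL21, since the evidence comes from Salmonella.

Now compare Rubisco in the carboxysome isolate, and dehydratase in the Pdu isolate, with their matching controls. Co-expression may lower both, perhaps by half for dehydratase per milligram of protein. Consider a new promoter only if Rubisco still falls short in that comparison.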